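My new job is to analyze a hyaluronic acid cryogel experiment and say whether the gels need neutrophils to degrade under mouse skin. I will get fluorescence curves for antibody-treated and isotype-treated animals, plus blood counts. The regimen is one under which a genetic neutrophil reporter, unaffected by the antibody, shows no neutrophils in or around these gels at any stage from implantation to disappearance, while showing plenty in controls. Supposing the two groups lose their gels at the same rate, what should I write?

I first need to know whether the treated gels really degrade without neutrophils. Blood counts alone would not tell me. With subcutaneous hyaluronic acid cryogels, an antibody regimen can clear nearly all circulating neutrophils and still leave a minority in the implant. Surface Ly6G staining would not reassure me either, since the depleting antibody hides it. Under those conditions, I would have to leave the neutrophil role open.

Here the reporter answers that concern. It does not depend on the masked marker, it detects the cells in controls, and it covers both the gel and its surroundings for the whole period of breakdown. There are no neutrophils left to do the work, so I can read the comparison in the ordinary way.

1. I will match each curve to its animal and treatment, and check that the groups agree in sex, age, background and gel batch.
2. I will subtract background fluorescence and divide each gel's readings by its own day 3 signal, so that differences in starting brightness drop out.
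3. I will plot every animal's curve and find when it crosses one half. The mouse will be my unit of analysis.
4. I will estimate the difference in half-life with a confidence interval. To call the rates the same, I want that interval to exclude a slowing large enough to matter, which I will define before opening the files.
5. I will present the reporter evidence beside the curves, because it is what allows a conclusion about the cells.

I do not need to request oxidase-deficient mice or marrow transplants to answer this question. Finding out what does break down the gel would be a separate project.

If the rates match, I will write that neutrophils are dispensable for normal degradation of this gel in these mice.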